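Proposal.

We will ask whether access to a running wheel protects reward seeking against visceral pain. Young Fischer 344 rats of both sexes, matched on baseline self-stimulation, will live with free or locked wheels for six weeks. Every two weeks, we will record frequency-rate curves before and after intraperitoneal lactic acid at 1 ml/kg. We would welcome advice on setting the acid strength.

Review. Protection will be judged against a stressor applied to two populations, and matching their starting performance does not match its severity. A modest benefit tends to show against a mild insult and vanish under an overwhelming one. With one shared concentration, males may get the milder challenge, so exercise could wrongly seem to protect them alone. Depression that outlasts the interval would also distort the time course.

In this strain, 1.8% in females can lower maximal rate about as much as 5.4% in males. Females given 5.4% even once may barely respond and remain below baseline at your next test, although that warning rests on very few animals. The difference is unexplained and is not found consistently across laboratories, so verify it locally.

Please add an ascending pilot in sedentary rats of each sex, excluding 5.4% for females. Select concentrations giving comparable, partial losses of maximal rate, and hold each fixed across that sex's housing groups. Analyse the sexes separately, and postpone any test until the rat is back at its original baseline.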